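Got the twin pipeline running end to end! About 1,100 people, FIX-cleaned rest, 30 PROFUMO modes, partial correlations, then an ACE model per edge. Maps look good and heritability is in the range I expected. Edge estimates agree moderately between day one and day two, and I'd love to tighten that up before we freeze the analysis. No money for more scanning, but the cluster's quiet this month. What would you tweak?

I'd tune how the edges are estimated first, since that is cheap and needs no new decomposition. Moderate agreement is normal for single partial correlations, so nothing sounds broken.

Take the mode time courses and sweep the ridge penalty, roughly 0.01 to 1 in FSLNets, then compare with tangent-space connectivity. Estimate each run separately and average, using Fisher z for correlations. Choose on between-day ICC in a subset of families and confirm in the rest, without looking at heritability. Heavy ridge and tangent space both change what an edge means, so keep partial correlations if the gain is small.

The bigger payoff may be in the ACE model. Use day one and day two as indicators of a latent edge, for example in OpenMx. That separates day-specific noise from E and gives you the heritability of the stable component, which will usually be higher. Averaging the days is the simple fallback, and turns an ICC of 0.5 into about 0.67.

With subsecond sampling, also try 100 to 150 modes in stochastic PROFUMO. Thirty modes can merge distinct signals into one time course, which may create spurious edges. Check that the extra modes survive, as classic PROFUMO can empty all but about 40. Larger fits make people more alike without necessarily improving reliability, so switch only if between-day ICC rises.

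Check whether PROFUMO fitted one covariance per subject or per run, because pooling across days flatters their agreement. I'd spend the quiet cluster on fitting each day separately for an honest retest figure, plus two or three repeat fits to confirm that the same modes return. Then freeze it.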